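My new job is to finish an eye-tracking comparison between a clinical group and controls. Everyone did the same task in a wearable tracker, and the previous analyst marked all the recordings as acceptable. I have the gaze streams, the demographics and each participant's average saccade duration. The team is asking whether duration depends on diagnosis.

Acceptable doesn't mean equally well tracked. Brief dropouts can chop saccades, so whichever group loses more may seem to have briefer ones, even if most files are over 99% complete. I'll work out everyone's percentage of invalid samples and fit `duration ~ group + age + sex` with and without that continuous term, reporting both with confidence intervals. What if symptoms cause the dropouts? I still need the term, since a chopped trace misrepresents what the eye did. If the difference fades, I'll write that I can't disentangle diagnosis from recording quality.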